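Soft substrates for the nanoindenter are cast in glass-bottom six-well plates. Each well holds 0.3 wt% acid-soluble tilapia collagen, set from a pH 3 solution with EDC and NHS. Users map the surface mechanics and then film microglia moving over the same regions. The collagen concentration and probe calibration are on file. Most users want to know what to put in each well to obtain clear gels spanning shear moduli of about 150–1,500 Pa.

Use one mole of NHS per ten of EDC in every well.

1. Keep that proportion fixed, because customary ratios of 0.5–1 make stiffness respond irregularly.
2. Spread final EDC concentrations from 22 to 100 mM. Stiffness climbs throughout this interval and then flattens, whereas 10 mM leaves an unstable layer.
3. Mix cold at constant salt without neutralizing, since neutralization encourages cloudy fibrils.
4. Set overnight at 25 °C, wash thoroughly in PBS, and indent every well. The range comes from one laboratory's rheometry, so your plates need their own calibration.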